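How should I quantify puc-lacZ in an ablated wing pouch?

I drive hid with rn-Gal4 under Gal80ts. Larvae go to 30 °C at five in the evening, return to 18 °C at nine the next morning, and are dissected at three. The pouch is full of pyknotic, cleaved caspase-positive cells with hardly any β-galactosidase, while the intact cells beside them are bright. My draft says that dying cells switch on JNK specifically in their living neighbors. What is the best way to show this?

Images like yours arise because the two stains follow different clocks. Caspase is activated first, and puc-lacZ needs several more hours to accumulate. As apoptosis advances, the reporter is depleted, probably by the death process itself. After 16 h of heat and 6 h of recovery, many dying cells would be dark even if they had activated JNK. Counting those images more carefully cannot recover the signal, so repeat the experiment with less killing.

1. Include UAS-GFP to label the rn domain. It persists through recovery.
2. Grow the larvae at 18 °C, give them just 6 h at 30 °C, and put them back at 18 °C for 6 h. Dissect 12 h after the first shift. This is the change that matters most.
3. Fix another group as the pulse ends, when you should expect caspase but little reporter. Take larvae without hid through identical shifts for your baseline.
4. Let the staining guide adjustments. If caspase is on and lacZ remains at baseline after recovery, lengthen the recovery first. If death is still massive and only living cells are labeled, cut the pulse further.
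5. Because these timings come from qualitative imaging of a few schedules with ptc-Gal4, check them for your driver at 0, 6, 12 and 24 h of recovery.
6. Score GFP and caspase separately, then assess lacZ in each class of cell.

With suitable timing, expect the reporter in both dying and surviving cells, which would remove "specifically" from your draft.

Also check where the bright survivors sit. Some cells live through hid expression, so a GFP-positive survivor may be responding to its own Hid. Its reporter signal does not establish that a dying neighbor told it anything.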